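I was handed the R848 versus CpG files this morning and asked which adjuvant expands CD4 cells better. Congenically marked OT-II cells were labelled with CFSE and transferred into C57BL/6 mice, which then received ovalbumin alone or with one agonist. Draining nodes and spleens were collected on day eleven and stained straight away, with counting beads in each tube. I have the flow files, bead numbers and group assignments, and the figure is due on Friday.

Is there any reason to distrust a direct ranking? There would be if these agonists had sat in wells with GM-CSF marrow dendritic cells. Nitric oxide and prostaglandin E2 suppress T cells in those cultures, and I would want L-NMMA crossed with indomethacin before interpreting them. But these cells expanded in mice and went straight to staining. There was no co-culture to distort the answer, and expansion in the animal is exactly what I was asked about. Day eleven is also a suitable time to see differences.

I will do the standard analysis. After gating live, single, congenically marked CD4 cells, I will calculate (donor events ÷ bead events) × beads added, then scale for the fraction of tissue stained. Each mouse is one replicate, and I will keep nodes and spleen separate.

I will compare log counts between groups and plot fold expansion over ovalbumin alone with confidence intervals. If one agonist clearly gives more cells, I will report it as better for expansion at the doses used.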